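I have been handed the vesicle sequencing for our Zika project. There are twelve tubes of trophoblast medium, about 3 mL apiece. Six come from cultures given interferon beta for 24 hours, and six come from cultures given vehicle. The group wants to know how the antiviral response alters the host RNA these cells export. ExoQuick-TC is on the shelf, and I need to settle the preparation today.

Would anything viral come down with my vesicles? It would if these cells were shedding Zika particles. In that case I would pilot RNase A with heating at 56°C, followed by a spin, to destroy virion RNA before precipitation. But these cultures saw only interferon or vehicle, so there are no virions, and heating would risk cargo for no benefit. I will clarify all twelve tubes, precipitate according to the kit instructions, extract the RNA in one batch, and compare the groups as usual.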